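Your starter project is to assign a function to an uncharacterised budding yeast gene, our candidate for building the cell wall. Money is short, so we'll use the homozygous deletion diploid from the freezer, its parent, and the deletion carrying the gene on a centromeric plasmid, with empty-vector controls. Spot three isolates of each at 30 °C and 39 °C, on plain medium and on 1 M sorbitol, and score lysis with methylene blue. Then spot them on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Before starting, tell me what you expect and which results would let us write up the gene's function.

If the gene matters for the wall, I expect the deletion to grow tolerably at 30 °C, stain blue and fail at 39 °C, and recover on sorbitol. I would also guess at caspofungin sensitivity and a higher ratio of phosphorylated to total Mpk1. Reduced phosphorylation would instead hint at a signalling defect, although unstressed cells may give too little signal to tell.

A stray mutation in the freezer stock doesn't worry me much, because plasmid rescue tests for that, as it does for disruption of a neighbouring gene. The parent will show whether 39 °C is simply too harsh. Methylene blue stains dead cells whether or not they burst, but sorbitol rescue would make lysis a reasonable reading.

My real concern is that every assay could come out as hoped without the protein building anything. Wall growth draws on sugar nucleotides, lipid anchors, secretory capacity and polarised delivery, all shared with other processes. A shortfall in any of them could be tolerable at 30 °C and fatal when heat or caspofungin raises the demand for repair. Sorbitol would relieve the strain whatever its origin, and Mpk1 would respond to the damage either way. Does that strain even require a weak wall? A cell bursts when internal pressure exceeds what its wall can hold, so either side of the balance could be at fault. Yeast adjusts its turgor largely with glycerol. A mutant that accumulated too much could stretch a sound wall, activate Mpk1, depend heavily on glucan synthesis and be rescued by sorbitol. The plasmid would correct that equally well.

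I'll run the proposed experiments, but the full expected pattern would let us write only that the deletion causes wall stress, from either a wall defect or raised turgor. Before assigning a function, I'll add two inexpensive comparisons with the parent and rescued strain: intracellular glycerol in unstressed cultures, normalised to cell density, and lysis over time in Zymolyase, with enzyme-free controls. Normal glycerol and faster digestion would favour a wall defect, though possibly an indirect one. High glycerol and slower digestion would point towards glycerol regulation. If the two disagree, the function stays open.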